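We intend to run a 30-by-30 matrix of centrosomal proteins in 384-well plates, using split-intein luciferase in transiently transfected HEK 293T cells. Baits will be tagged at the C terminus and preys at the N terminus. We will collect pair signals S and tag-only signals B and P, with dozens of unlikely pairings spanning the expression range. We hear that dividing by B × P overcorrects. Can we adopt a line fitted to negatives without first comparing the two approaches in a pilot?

Yes. Write each reading as background multiplied by an enrichment, E. In this system, background grows roughly fivefold per tenfold increase in B × P, so

S = E·k·(B × P)^β, with β near log₁₀5, or 0.7.

Division leaves E·k·(B × P)^(−0.3), which halves a pair's value for each tenfold increase in the product. Taking logarithms and writing α for log k instead isolates enrichment:

log E = log S − α − β·log(B × P).

Non-interacting pairs have E near one, so regressing their log S on log(B × P) supplies your own α and β. Fit those pairs and rank the matrix by log E.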